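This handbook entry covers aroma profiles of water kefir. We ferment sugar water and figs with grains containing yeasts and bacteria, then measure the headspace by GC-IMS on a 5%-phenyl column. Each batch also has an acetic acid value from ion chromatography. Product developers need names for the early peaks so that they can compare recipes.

1. Inject separate standards of ethanol, acetic acid, diacetyl and ethyl acetate. Ethanol tails, and the last two can jointly pass for the acid, so one matching standard is insufficient. Findings differ among instruments and come from dairy, so verify them here.

2. Add acetic acid to a sample, restore its original pH, and compare it with an unspiked portion. This is the deciding step, because hundreds of milligrams per litre can be present without giving a peak.

3. If the peaks do not grow, take the acid value from ion chromatography. Give tentative aroma labels only where our standards match, and record overlaps, since excluding the acid identifies nothing else.

4. Confirm by GC-MS when available. Scan low enough to capture m/z 43 and 45, the acid's strongest ions.

5. If diacetyl and the acid coincide, fit a polar column or test drift temperatures from 60 to 140 °C, within hardware limits. About 120 °C may work. Keep the lowest clean setting, because heat adds noise.

6. Repeat the standards and an ethanol-rich batch afterwards, since ethyl acetate may still overlap.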